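A bacteriologist would naturally assume that repressing a gene sooner gives a stronger effect. Yet when the gene is needed to digest the sole carbon source, repression from inoculation can slow growth less than repression begun later. Possibly the head start goes to weakly repressed cells.

Hamster cells chosen for lacking a surface sugar can likewise be replaced, over weeks of culture, by cells that make it. Nobody knows where these originate, but they mask the sugar's role in binding. The shared warning is that more time can leave less of the intended state.

**Exercise**

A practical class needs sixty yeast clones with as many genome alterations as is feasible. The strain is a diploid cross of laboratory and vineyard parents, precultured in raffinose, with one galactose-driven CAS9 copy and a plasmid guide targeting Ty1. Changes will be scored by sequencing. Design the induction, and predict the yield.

**Solution**

The cells must themselves maintain the machinery that injures them. Whenever that is so, prolonged growth hands the culture to those that stop. Cells without CAS9 correspond to the weakly repressed bacteria and the sugar makers, so multiplying an hourly yield by several days will overestimate the result.

The remedy differs from cleaning up a mixed cell line, because these escapers are worth having. Most survivors of continuous induction have lost CAS9, but they probably lose it through cutting, acquiring other changes on the way. They average about three alterations, as pulsed cells do, while survival drops from over 75% to about 0.1%.

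Induce for two to four hours, transfer to glucose, and remove the guide plasmid. Genotype CAS9 without rejecting negatives, and predict roughly 180 alterations, excluding aneuploidy.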